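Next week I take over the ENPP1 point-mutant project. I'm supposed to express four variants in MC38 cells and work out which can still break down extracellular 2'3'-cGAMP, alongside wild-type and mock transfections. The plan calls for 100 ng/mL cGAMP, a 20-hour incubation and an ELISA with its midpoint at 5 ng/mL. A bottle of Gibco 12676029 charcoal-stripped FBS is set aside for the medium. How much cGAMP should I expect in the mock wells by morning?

I should expect nearly all of it. In 10% of this serum, cGAMP persists on MC38 cells with absent or inactive ENPP1, and active ENPP1 degrades it. If I assumed the serum would consume it, I'd overload the ELISA, or add a protective inhibitor and make every variant look dead.

Why does it last? Most likely this serum has little degrading activity. I can't credit the charcoal, since the source lot or another processing step could equally be responsible. That open question doesn't change my plan, as I only need to know whether my bottle is suitable.

I'll incubate the dose for 20 hours at 37 °C in replicate wells with and without 10% serum, with no cells or inhibitor. Loss from time zero only with serum means changing lots, and loss in both means checking my handling and the ELISA. If neither falls beyond scatter, I'll use the bottle without inhibitor, try mocks at 1:20, and run wild type and variants at 1:20, 1:5 and 1:2.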